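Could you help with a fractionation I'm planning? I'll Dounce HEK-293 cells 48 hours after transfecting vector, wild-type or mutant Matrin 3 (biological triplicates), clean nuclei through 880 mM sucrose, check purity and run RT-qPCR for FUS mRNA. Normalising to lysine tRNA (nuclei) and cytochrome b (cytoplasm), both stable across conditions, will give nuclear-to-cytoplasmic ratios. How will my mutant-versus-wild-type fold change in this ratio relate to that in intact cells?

FUS RNA begins as nascent transcript, is spliced, and is then exported or retained. Mutant Matrin 3 could change synthesis or decay as well as export. A uniform change in abundance cancels in the ratio, whereas faster cytoplasmic decay raises it. That rise would also exist in intact cells, however, so it limits conclusions about export without making the measurement wrong. FUS also has intron-retaining nuclear forms, so the primers determine which pool is being compared.

At homogenisation, some nuclear RNA can leak out, while some cytoplasmic RNA stays with unbroken cells or membranes attached to nuclei. The sucrose step leaves most loose cytoplasm behind, along with some nuclei. Further RNA is lost in extraction and reverse transcription, and mitochondria carrying cytochrome b RNA may partly pellet. These proportional losses distort each absolute ratio, but they cancel between mutant and wild type when handling is matched and the references are stable.

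Transfer between fractions does not cancel, because it adds signal from the wrong compartment. As a rough illustration, if 20% of FUS RNA is nuclear and the mutant truly doubles the ratio, carrying 2% of the cytoplasmic pool into the nuclei gives 1.93-fold, and carrying 5% gives 1.83-fold. Serious compression needs carryover comparable to the nuclear pool itself. That is unlikely with cushion-purified nuclei that pass a purity check, particularly as FUS encodes a soluble protein and its mRNA is not expected to concentrate on the attached endoplasmic reticulum. A predominantly cytoplasmic mRNA is the most relevant purity marker.

The measured fold change should therefore have the same direction and approximately the same size as that in the intact cells, perhaps slightly closer to one. It describes the steady-state distribution of FUS RNA across the harvested population, including any untransfected cells, and does not by itself measure an export rate.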